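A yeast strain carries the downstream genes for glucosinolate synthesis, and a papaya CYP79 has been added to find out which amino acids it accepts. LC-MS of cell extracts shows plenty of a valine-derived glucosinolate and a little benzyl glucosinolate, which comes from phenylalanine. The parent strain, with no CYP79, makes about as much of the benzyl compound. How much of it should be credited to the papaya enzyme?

The abundant valine product matters, because it shows that the shared pathway is busy in one strain and nearly idle in the other.

Let B be the parent's mean benzyl level, E the enzyme's contribution, and f the fraction of host production that survives adding the enzyme. The measured mean is M = E + fB, so E = M − fB.

Subtraction sets f to 1, yet an active CYP79 can push it toward 0. Provided host production does not rise, E lies between max(0, M − B) and M, before sampling error. When M equals B, the enzyme could be making none of the signal or all of it. Replicates cannot reveal f.

To test whether f can fall, express an active CYP79 that does not use phenylalanine in the same parent. Report all three strains unsubtracted, with detection limits and the pathway used. If this control loses its benzyl peak, test the papaya enzyme's microsomes for oxime formation from phenylalanine alone.

Evidence for suppression is sparse and comes from leaves, so yeast needs this check. Never subtract the second control, since f may differ between enzymes.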